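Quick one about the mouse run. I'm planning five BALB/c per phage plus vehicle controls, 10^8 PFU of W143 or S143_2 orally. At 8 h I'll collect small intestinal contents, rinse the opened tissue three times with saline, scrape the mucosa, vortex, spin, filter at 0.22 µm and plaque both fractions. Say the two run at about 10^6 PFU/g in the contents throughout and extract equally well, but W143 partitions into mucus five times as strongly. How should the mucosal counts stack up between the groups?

Mucosal counts depend on both how much phage reaches the intestine and how strongly it partitions into mucus. Unequal survival in stomach acid could therefore mimic an adhesion difference, but it would have to act by changing the luminal concentration, by about fivefold to explain your effect. You have both phages at about 10^6 PFU/g throughout, so any difference in gastric survival is already accounted for. Equal extraction likewise covers losses during spinning and filtration.

Residual contents on the tissue could add a similar background to both groups and compress the ratio. If that background equalled the true S143_2 signal, fivefold would become threefold. After three rinses of opened tissue, though, it should be small unless both phages barely associate with mucus. Keep the rinses gentle and consistent so that the mucus stays in place.

Expect W143 to give about five times the mucosal PFU per gram of S143_2, a gap of roughly 0.7 log10, with similar counts in the contents and no plaques from vehicle controls. The absolute mucosal titres can't be derived from relative partitioning alone. Weigh the scrapings and report each mouse's mucosa-to-contents ratio, which should show the same fivefold difference.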